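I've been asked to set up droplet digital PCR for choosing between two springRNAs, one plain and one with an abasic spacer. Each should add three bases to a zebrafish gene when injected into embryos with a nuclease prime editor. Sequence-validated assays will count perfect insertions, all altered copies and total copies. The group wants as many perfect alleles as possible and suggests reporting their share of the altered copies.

I need total copies as my denominator, whether I count droplets or reads. The spacer cuts scaffold insertions without measurably adding perfect ones, so perfect over altered could double while we gain nothing.

The strongest candidate is also missing. A pegRNA with a short homology arm gives several times more exact insertions than a springRNA, presumably by annealing to the target and fixing the second junction. I'll add one with a 13-nt arm, assay about ten embryos individually per guide, and choose on perfect copies divided by total copies.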